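Glance at a yeast mutant whose peroxisomes fill normally with fluorescent cargo, and you might declare the mutated motif useless. You could be quite wrong. The cargo's carrier, Pex7, is so plentiful that delivery survives a real fault. Cut the carrier to a level that wild type tolerates, and the mutant can fail badly.

Now take immune cells treated with chloroquine. They can lose some of the surface molecules that show peptides to T cells, yet with a generous dose of peptide the T cells respond as usual, probably because they are already responding as hard as they can. Both tests are too easy to pass.

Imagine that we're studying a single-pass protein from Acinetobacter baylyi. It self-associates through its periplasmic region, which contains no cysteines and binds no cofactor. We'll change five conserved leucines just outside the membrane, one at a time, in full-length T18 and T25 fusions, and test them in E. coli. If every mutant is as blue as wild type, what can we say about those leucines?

Once again we'd be calling a part dispensable because a possibly undemanding test was passed. The leucines are our yeast motif, and blue colour is our filled peroxisome. What might stand in for the spare carrier or the generous peptide? Perhaps the membrane, which packs the fusions together, or host partners that link them. We don't know the mechanism, but full-length fusions conceal defects in E. coli MreC, so we should suspect that we're overlooking some here. All we could say is that none was detected.

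To say more, we make the test harder, in this case by changing the protein's location instead of a dose. Cut off the tail and the transmembrane helix, add no signal peptide, and let the domain sit in the cytoplasm. Start right at the helix's periplasmic edge, so that you keep those leucines. Tag the N-terminus and mutate both partners. Make sure the wild-type domain is strongly blue, then look for mutants that fade. Blot them to rule out degradation, and confirm representative ones by crosslinking the full-length protein in cells.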